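Seeing little labelled galactose enter the lipids of fibroblasts in low-glucose medium, a hasty reader might diagnose a synthetic defect. Yet lowering glucose, which is meant to favour the tracer, reportedly reduces labelling by itself, probably by depriving the cells of energy and raw materials.

A pale colony of the skin yeast Malassezia furfur invites a similar error. A strain that makes little pigment on plain Tween 80 agar can brown well on other media, possibly because the plain agar has no added sulfur.

In both cases, a limit set by the recipe is credited to the cells.

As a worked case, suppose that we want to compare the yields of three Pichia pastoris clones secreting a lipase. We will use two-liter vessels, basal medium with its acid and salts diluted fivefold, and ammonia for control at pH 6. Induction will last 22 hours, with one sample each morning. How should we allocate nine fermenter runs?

Three runs per clone is a sensible start, provided that they measure the clones. The diluted medium corresponds to the low glucose and the plain agar, and lipase yield to label and pigment. The likely shortage is nitrogen, since starting ammonium comes from neutralizing the acid and falls with it to about 70 mM.

The parallels suggest only low output. Experience with Pichia adds that proteolysis can begin abruptly and erase all the product, perhaps because nitrogen-starved cells release proteases. A good clone could fail three times over, each time between morning samples.

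Therefore include about 5 g/L ammonium chloride in all nine batches before adjusting the pH, even though ammonia is on demand. Treat each clone's first run as a pilot, checking ammonium and reducing gels every few hours, and time the remaining harvests by intact lipase.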